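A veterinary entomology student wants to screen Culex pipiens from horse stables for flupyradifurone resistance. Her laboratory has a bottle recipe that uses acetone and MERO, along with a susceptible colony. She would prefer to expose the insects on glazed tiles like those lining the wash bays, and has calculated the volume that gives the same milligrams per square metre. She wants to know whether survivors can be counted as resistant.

**Would survival demonstrate resistance?**

No. Insecticides needing MERO can lose roughly 10- to 200-fold potency on tiles, so susceptible insects may survive too.

**What should she settle first?**

She should fix the MERO concentration, trying 2000 ppm and confirming that it is harmless alone.

**How should she choose the dose?**

Evidence across species is thin, so she should test her susceptible colony at fivefold dilutions from 500 to about 0.006 mg/m², then add intermediate doses. Twice the dose killing 99.9% gives a provisional threshold, with bottles confirming any resistance.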